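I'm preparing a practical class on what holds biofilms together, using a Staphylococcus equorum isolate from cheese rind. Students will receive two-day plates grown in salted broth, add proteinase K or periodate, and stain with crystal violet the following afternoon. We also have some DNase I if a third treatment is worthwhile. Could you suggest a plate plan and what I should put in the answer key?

Write the key so that staining is allowed to go up. Crystal violet reflects both how much material stays attached and how much dye that material binds. Protease and periodate disperse many biofilms but can darken others, perhaps by slackening the layer without releasing its cells. A key demanding decreases could penalise correct work.

Do include DNase. Extracellular DNA may still be the scaffold after two days, and salty spent broth does not necessarily prevent its digestion. I cannot predict your isolate from its relatives, so rehearse the practical once.

Give each reagent replicate wells, a control with its entire buffer, and cell-free blanks. Stain spare wells at dosing to see whether controls keep accumulating overnight. Have students photograph the stain before dissolving it, then divide blank-corrected treated absorbance by blank-corrected control absorbance.

In the key, a ratio below one supports a role for that polymer in building or retaining the film. A ratio near one calls for a reagent activity check. A ratio above one calls for attached cell counts before anyone claims extra growth.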